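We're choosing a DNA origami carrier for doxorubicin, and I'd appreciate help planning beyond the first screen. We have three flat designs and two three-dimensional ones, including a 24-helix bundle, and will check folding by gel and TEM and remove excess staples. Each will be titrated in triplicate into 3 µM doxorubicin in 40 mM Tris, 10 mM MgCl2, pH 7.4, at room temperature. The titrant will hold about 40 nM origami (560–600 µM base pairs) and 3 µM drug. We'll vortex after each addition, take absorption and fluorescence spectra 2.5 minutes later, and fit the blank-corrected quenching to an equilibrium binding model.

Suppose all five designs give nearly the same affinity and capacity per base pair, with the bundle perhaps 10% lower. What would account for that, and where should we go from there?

The likely explanation is that doxorubicin binds the same local structure in all five designs, so loading depends on the number of base pairs and hardly on shape. Choose your carrier on stability, release and delivery.

The drug intercalates into B-form DNA, which all five present in much the same way. Tight packing may restrict the unwinding needed at a few sites in the bundle, although 10% is also within ordinary error in DNA concentration.

Could the bundle simply need longer than 2.5 minutes? Intercalation and exchange take seconds or less, and the drug has only roughly 10 nm to travel through a water-filled lattice. Even with repeated rebinding along the way, your wait is ample, so the fits can be read as equilibrium values.

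Next, load the designs at the same drug-to-base-pair ratio and compare retention after dilution, integrity in serum at physiological magnesium, and release during DNase I digestion. Shape matters more here, and compact bundles may digest more slowly. Then test the best two for uptake and cell killing against free doxorubicin.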